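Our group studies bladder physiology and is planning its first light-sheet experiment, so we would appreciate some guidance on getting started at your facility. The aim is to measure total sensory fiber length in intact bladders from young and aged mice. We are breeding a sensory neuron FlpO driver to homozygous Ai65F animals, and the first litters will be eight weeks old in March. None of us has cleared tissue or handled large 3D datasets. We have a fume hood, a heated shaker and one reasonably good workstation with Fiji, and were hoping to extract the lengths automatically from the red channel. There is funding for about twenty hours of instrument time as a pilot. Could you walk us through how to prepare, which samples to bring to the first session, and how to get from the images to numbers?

Plan on a second channel for nerves. Ai65F can express tdTomato in bladder blood vessels without Flp, so automatic tracing from red alone could count vessels as fibers.

I would use iDISCO+ clearing with anti-RFP staining and a far-red secondary, because clearing quenches tdTomato and aged bladder autofluoresces strongly. Add PGP9.5 as the nerve marker. Practice on spare bladders now, and plan the aged cohort, since March's mice won't reach 18 months until summer of the following year.

- Check labeling first. Compare bladder sections from Flp-positive and Flp-negative Ai65F littermates at identical settings, costained for PGP9.5 and CD31. This shows whether your colony has the vessel background, which wild-type controls won't reveal.
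- Standardize preparation. Perfuse, fill bladders to a consistent pressure, and fix overnight in 4% PFA. Allow five to seven days per antibody at 37°C, embed in agarose, and clear in the hood. Confirm dibenzyl ether compatibility with us beforehand.
- Bring two labeled bladders, a Flp-negative Ai65F control, a no-primary control and, if possible, any aged bladder.
- Budget four hours for optimization, twelve for acquisition and four for repeats. Start near 1 to 2 µm per pixel with 2 to 3 µm steps, and bring several terabytes of storage.

For analysis, stitch in BigStitcher, segment with Labkit, and keep only reporter signal that overlaps PGP9.5. Then skeletonize and sum calibrated branch lengths with AnalyzeSkeleton, working in blocks. The Flp-negative bladder should give nearly zero. Validate against a few subvolumes per age traced blind in SNT, including nerves running along vessels, and report total length and density per mouse.

Light-sheet merges bundled axons and can miss fine endings, so use confocal on flat mounts if those matter most.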